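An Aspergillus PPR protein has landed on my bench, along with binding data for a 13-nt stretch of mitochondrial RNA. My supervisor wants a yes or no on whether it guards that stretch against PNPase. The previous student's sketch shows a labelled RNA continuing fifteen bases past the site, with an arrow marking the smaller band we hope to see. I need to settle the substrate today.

Following the sketch could produce a false "no", because PNPase can load on those fifteen bases and chew through the occupied site. I'll end my RNA flush with the site, leaving a 3′ hydroxyl. My score will be the full-length fraction surviving digestion, relative to protein without enzyme, and a BSA digest must show that the unprotected oligo gets degraded. Support for this is thin and varies among labs, so the sketched RNA gets a neighbouring lane as a check. Boundary mapping becomes a separate job for Dis3 and a tailed RNA.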